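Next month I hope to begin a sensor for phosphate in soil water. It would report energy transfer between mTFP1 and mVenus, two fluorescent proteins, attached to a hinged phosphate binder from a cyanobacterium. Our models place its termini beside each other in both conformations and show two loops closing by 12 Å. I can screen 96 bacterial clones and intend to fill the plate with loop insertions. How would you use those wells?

Give 48 to insertions and 48 to terminal fusions, using the same fluorophore pairs. Movement alone can mislead: in ParM, which binds ADP, fusing the adjacent termini gives a modest sensor and more bacterial screening candidates than using loops that close about 20 Å. Your binder could behave differently, but a loop-only plate would hide any similar advantage. Desalt the lysates and read each with and without phosphate at fixed pH. Keep reproducible, opposite shifts in donor and acceptor intensity, confirm them with purified protein and a nonbinding control, and pursue the stronger design.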